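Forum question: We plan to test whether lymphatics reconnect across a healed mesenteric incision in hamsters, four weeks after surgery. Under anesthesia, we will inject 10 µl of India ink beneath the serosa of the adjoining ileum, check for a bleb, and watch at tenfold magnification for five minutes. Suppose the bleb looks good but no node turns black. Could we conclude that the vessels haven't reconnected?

Best answer: You would be reading a failure to arrive as proof of a broken path. That requires a probe that would have arrived had the path been whole. A probe that never sets off gives the same blank in either case, and seeing it correctly delivered doesn't separate them.

Your bleb proves delivery, but nothing shows that this ink enters hamster lymphatics. In normal mouse intestine, India ink sits under the serosa without visible drainage, and so does graphite. The evidence is limited to one brand of the ink, and hamsters may differ, but I would suspect the same. You might then report failed regrowth in fully healed animals.

What works in mice is a different black ink, Chinese calligraphy ink, which stays local and colours the node in seconds. Particle size, aggregation or binder may be responsible, though none has been tested. Evans and Chicago blue at 2% also drain, but they spread along the gut and so might bypass your scar.

Start with unoperated hamsters. Inject 10 µl of AMI calligraphy ink, straight from the bottle, at the same ileal site, with the camera already on. Require a compact bleb and a black vessel and node within about a minute, and change inks if you don't get them. Only with a bottle that passes should you count a pale node after surgery as evidence of interrupted drainage.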